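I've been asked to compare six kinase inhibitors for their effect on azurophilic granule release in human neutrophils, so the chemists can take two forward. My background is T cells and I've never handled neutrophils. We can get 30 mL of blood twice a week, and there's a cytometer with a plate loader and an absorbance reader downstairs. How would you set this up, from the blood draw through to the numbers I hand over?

I'd rank on supernatant elastase, with surface CD63 by flow alongside. CD63 also travels on other vesicles, so it may understate inhibition more for some compounds than others.

- Isolate fresh EDTA blood by magnetic negative selection, or dextran and Ficoll if money is tight. Expect 30 to 60 million cells. Keep them at room temperature, never vortex, and use within four hours.
- Plate 100,000 per well in HBSS with calcium, magnesium and 0.1% BSA.
- Preincubate with inhibitors for 30 minutes at 37°C (eight threefold dilutions from 10 µM, duplicates, matched DMSO). Give every treatment its own unstimulated wells, since kinase inhibition may lower resting CD63.
- Add cytochalasin B (5 µg/mL, five minutes) to permit azurophilic release, then fMLP (1 µM, 15 minutes).
- Chill, spin and stain for CD63, CD66b and viability. Assay supernatants with chromogenic elastase substrate at 405 nm.

For both readouts, subtract each treatment's own baseline and normalise to that plate's baseline-subtracted vehicle response. Hand over geometric mean IC50s with confidence intervals, maximal inhibition and viability from four or five donors.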